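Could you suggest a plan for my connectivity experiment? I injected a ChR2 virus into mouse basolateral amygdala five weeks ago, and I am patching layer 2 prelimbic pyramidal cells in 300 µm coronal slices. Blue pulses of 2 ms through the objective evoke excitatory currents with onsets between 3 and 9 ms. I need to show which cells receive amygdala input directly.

Use the standard sequence of tetrodotoxin (TTX) followed by 4-aminopyridine (4-AP). That recipe needs changing when you record in a living animal, where direct responses to strong light survive about 1 mM topical TTX and 4-AP becomes an unnecessary convulsant. You are recording in slices, where the bath reaches the tissue readily and TTX normally abolishes evoked release, so the rescue step belongs in your protocol.

1. Collect a stable baseline near −70 mV, noting amplitude, onset and series resistance.
2. Wash in 1 µM TTX. Confirm that spikes are blocked, and expect the light response to disappear.
3. Add 100 µM 4-AP while keeping TTX present, and repeat the stimulation. Count responses that return as monosynaptic, even if they are now slower.
4. In several cells, abolish the recovered current with glutamate receptor antagonists.
5. Inspect prelimbic cortex for labeled cell bodies, which could imitate amygdala input.

Take a fresh slice after each drug application, and report cells without recovery as having no detectable direct input.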